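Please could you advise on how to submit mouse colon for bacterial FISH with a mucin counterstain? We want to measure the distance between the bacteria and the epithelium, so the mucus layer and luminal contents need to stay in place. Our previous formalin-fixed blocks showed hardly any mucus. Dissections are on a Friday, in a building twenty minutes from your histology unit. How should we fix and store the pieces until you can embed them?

Please put the pieces straight into methacarn (methanol-Carnoy's) in the dissection room, as aqueous fixatives such as formalin wash out and collapse the mucus. Make it fresh that day from 60% dry methanol, 30% chloroform and 10% glacial acetic acid. Work in a fume hood and use tightly capped glass jars with solvent-resistant lids.

Cut segments about 1 cm long, each containing a fecal pellet, without flushing, opening or squeezing them. Take two or three per mouse from consistent positions, since mucus thickness varies along the colon. Place them in pencil-labeled cassettes in about 20 volumes of fixative.

They can stay in methacarn at room temperature over the weekend, so the journey is no problem. Bring them on Monday in a leakproof secondary container, and keep fixation times equal across groups because shrinkage affects your distances. If embedding will be delayed, transfer them to dry methanol.

Please arrange the run with us beforehand and mark the submission "no water, formalin or 70% ethanol", since routine processing starts with aqueous steps. Request two changes each of dry methanol, absolute ethanol and xylene before paraffin, then 4 to 5 µm cross sections through the pellet, as oblique cuts exaggerate the gap.

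Ask for an Alcian blue/PAS slide first to confirm that the mucus survived before you run FISH with anti-MUC2 or UEA-I lectin.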